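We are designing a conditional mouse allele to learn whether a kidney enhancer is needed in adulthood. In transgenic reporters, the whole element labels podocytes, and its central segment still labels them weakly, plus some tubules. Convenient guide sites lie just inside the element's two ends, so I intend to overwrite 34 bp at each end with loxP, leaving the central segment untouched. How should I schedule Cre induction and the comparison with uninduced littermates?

Your schedule depends on the allele working normally before induction, and the reporters have not established that. They tested removal of the ends, while your design overwrites them. A center that is active by itself can lose all activity when its flanks are substituted. Your uninduced controls could then lack enhancer function from conception, making adult excision appear harmless. The faint, broadened pattern adds to that concern.

First, build whole-element reporters with the exact loxP replacements on the left, on the right and on both sides. Compare them with matching deletions and the unedited element, assessing podocytes and tubules separately. Confirm any silence in several independent, verified transgenics, and use a second replacement sequence to see whether the effect is peculiar to loxP.

If strength or specificity changes, move the sites well outside the shortest fully specific fragment and retest.

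Evidence for this behavior is limited, and reporters may not predict the native locus. Therefore, compare target gene expression in homozygous floxed, Cre-negative mice with wild type. Once those match, induce in adults and compare littermates as planned.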